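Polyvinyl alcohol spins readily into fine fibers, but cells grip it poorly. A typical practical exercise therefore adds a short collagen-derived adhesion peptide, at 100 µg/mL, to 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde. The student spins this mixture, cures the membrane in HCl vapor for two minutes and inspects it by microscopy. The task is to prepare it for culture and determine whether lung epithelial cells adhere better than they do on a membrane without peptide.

Success turns on the order of the wet steps. Rinsing off the acid seems natural, but water or medium carries away the blended peptide and nearly all its benefit, although the membrane looks unchanged. Strong base applied first retains it, with no coupling reaction to perform.

Keep the cured membrane under vacuum, then transfer it dry into 1 M NaOH for 12 hours at room temperature. The solution is corrosive, so protect skin and eyes. Follow with medium washes until the pH settles at that of unused medium. Mount the membrane, apply UV for 12 hours, and soak it in DMEM for 6 hours at 37 °C. Seed 30,000 to 100,000 cells in 500 µL per well of an eight-well plate.

Process the peptide-free control the same way, as base can itself influence adhesion. A few hours later, shake both at 50 rpm for 10 minutes and count adherent and dislodged cells.

Support for this treatment comes from a single formulation. For whole proteins, alkali-sensitive peptides or polyester fibers, consider coating or coupling after washing instead.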